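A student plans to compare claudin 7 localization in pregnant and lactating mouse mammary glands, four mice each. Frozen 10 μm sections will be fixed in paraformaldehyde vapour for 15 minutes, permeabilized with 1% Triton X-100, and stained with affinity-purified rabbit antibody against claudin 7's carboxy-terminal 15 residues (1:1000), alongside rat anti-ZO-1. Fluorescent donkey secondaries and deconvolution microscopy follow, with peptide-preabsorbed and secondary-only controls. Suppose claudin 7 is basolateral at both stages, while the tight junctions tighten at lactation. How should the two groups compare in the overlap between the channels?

If this experiment gave a convincing but wrong picture, the first place I would look is antibody specificity. Preabsorption shows that staining comes from antibodies that bind the peptide, but it would also remove any that cross-react with claudin 1, whose tail has some similar residues, including the terminal YV. The secondary-only control cannot see this either. Junctional claudin 1 could then pass for claudin 7 overlapping ZO-1.

To change your comparison, though, that signal would have to rival the true staining and differ between stages. Claudin 7 is abundant in mammary epithelium, the tails are only partly alike, and you are using an affinity-purified antibody at high dilution. Cross-reaction is possible, but it is unlikely to dominate. An unexpected sharp apical ring would be the reason to test the antibody on cells expressing each claudin separately.

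The other thing those controls cannot see is optical blur. The lateral membrane runs right up to the tight junction, and deconvolution still leaves a resolution of roughly 200 nm laterally and worse axially. Some pixels will therefore contain both signals, especially in oblique views. Lactating alveoli are distended and their cells change shape, which could shift an overlap coefficient slightly. However, this affects only a narrow border of a membrane several micrometres long, so comparing cells cut along their apical-basal axis should keep it small.

You should expect low overlap in both groups, with no substantial increase at lactation. ZO-1 should form apical spots or rings, with claudin 7 along the lateral and basal surfaces beneath it and at most a thin shared fringe. Tightening changes the permeability and strand organization of the junction, and it does not require a basolateral claudin to move there. Line profiles along the lateral membrane should show the same separation at both stages.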